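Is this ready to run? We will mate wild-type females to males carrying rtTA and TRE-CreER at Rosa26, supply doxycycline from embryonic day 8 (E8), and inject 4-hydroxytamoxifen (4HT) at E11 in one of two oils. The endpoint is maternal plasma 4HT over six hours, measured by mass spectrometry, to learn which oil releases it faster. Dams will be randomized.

This schedule resembles one that ruins labeling experiments. An inducible promoter left off in early development can lose responsiveness, probably through epigenetic silencing. With these alleles, starting doxycycline after about E5 leaves retinas nearly blank regardless of 4HT dose, which is why sparse labeling calls for E2–E4.

To mislead you, however, that loss must affect something you measure. Your embryos may well make little CreER, but you are measuring drug absorbed into the blood of mothers that have no transgene. Embryonic promoter activity won't decide which oil releases it faster. Keep the E8 start, match doses and sampling times between groups, and go ahead.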